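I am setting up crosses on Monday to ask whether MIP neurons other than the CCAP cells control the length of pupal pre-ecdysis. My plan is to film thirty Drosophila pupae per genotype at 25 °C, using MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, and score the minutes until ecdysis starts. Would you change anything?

Use Pburs-Gal80 or Burs-Gal80 for your main cross. The neurons that start ecdysis, in abdominal neuromeres 1–4, co-express bursicon, and these lines suppress MIP-Gal4 there, while CCAP-Gal80 leaves it partly active. Leftover Kir2.1 could delay the switch and hide some acceleration. The evidence is qualitative larval staining, so check your pupae using MIP-Gal4 and UAS-mCD8-GFP: spared cells should stain for CCAP but not GFP, and targets should stay green. Expect the bursicon-negative CCAP/MIP cells in neuromeres 8–9 to remain silenced, and time parental and no-Gal80 controls too.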